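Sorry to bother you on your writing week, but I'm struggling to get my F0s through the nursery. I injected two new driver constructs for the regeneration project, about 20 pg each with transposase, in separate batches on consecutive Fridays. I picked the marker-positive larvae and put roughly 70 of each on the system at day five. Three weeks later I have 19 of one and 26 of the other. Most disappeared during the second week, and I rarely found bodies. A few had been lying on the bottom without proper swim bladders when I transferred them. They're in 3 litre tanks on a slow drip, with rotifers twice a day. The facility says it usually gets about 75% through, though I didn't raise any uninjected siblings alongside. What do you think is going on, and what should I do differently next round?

My best bet is starvation around first feeding. Larvae that never feed properly die in week two and decompose quickly. Those without swim bladders rarely make it, and injection damage or driver toxicity could have weakened others.

Next round, transfer only straight, swimming larvae with inflated bladders, about 30 per tank. Keep them in shallow, static water at 2 to 5 ppt salinity with rotifers constantly available until day ten, watching ammonia, then start the drip. Check for full guts and intact outlet screens.

Raise uninjected siblings alongside and count twice weekly. If both groups struggle, it's husbandry or the parent stock. If only injected fish die, drop to 10 pg and include a marker-only construct to test driver toxicity. If these are broadly expressed Gal4 drivers and many also died before day five, you may need an inducible or tissue-specific promoter. Keep your survivors, which may well include founders for both.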